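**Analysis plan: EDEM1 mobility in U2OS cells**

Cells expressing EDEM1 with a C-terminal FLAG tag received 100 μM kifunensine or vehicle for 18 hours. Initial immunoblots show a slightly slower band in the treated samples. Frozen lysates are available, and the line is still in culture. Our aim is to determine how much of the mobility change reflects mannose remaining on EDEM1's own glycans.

**Rationale.** We will not infer the cause from size. Retained mannose on five glycans could add 0.8–3.2 kDa, while EDEM1's slowly cleaved signal sequence could add roughly 2–4 kDa. EDEM1 can remain shifted without its N-glycans, although the evidence is limited to overexpression and long, high-dose treatment.

**Primary analysis.** Denatured vehicle and treated lysates will be run with and without PNGase F on one gel, with the digests adjacent. We will check completeness by confirming that additional enzyme and time cause no further movement. The estimate will be calculated as follows:

Glycan contribution ≈ undigested gap − digested gap.

**Interpretation.** A gap that closes will be assigned to N-glycans. A surviving gap will mean that mannose retention is insufficient, though it may still contribute.

**Follow-up.** A surviving gap will prompt carbonate extraction of microsomes, with calreticulin and calnexin as soluble and membrane controls. Increased pelleting will support anchoring only if a separate 1% Triton X-100 test argues against aggregation. We will call delayed cleavage a hypothesis unless N-terminal mass spectrometry confirms signal retention.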